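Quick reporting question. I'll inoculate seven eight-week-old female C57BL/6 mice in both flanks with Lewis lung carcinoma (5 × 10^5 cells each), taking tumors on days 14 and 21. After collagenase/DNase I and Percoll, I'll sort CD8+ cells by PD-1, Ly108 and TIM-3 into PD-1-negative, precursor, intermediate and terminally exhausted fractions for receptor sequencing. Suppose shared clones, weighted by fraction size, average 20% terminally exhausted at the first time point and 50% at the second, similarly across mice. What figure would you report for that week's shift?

Taking one tumor from each mouse at each time lets you compare the same clones in the same host. Two tumors do raise antigen burden, which could influence exhaustion. However, both samples develop under that burden until day 14, and persistent stimulation within each tumor is the more direct driver. Burden might alter the pace relative to a single-tumor mouse, but it is unlikely to manufacture a shift this large within your model.

I also considered whether digestion and Percoll recover the fractions differently from larger, more necrotic tumors. A constant bias would affect the exact percentages but could not create a rise. Moving from 20% to 50% through recovery alone would require a fourfold change in the relative yield of terminally exhausted cells, which is implausible with identical processing. Weighting by fraction size already corrects for sequencing unequal populations separately.

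I would report a 30 percentage point increase in the terminally exhausted share of shared clones, from 20% on day 14 to 50% on day 21 (2.5-fold), in this bilateral model. Describe it as a change in composition, since proliferation, recruitment and death can contribute alongside differentiation.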